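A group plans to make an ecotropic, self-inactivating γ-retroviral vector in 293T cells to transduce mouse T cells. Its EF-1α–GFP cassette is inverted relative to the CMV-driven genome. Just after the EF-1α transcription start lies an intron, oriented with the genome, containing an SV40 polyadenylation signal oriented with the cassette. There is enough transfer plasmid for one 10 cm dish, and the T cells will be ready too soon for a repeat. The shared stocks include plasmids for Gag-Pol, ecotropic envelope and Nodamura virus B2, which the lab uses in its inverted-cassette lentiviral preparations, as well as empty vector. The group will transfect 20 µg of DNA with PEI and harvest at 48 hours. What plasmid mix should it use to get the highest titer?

An inverted EF-1α cassette normally produces RNA complementary to the vector genome. The resulting double-stranded RNA can activate PKR and feed silencing, reducing particle production. B2 binds double-stranded RNA, so borrowing the lab's lentiviral recipe is tempting.

This construct has an extra feature, though. In the producer cells, transcription from EF-1α almost immediately meets a polyadenylation signal in its own orientation. It cannot splice that signal away, because the intron faces the other direction. I therefore expect short transcripts with little overlap with the mature genome. The CMV-driven genome can remove the intron, so the transduced T cells receive a working GFP cassette. The design should already suppress the problem B2 solves, which points to an ordinary three-plasmid mix.

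If that mix gave a disappointing titer despite a good transfection, my first suspect would be readthrough of the polyadenylation signal, leaving enough antisense RNA to inhibit translation. But the SV40 signal is generally efficient, and RNA downstream of cleavage is uncapped and rapidly degraded in the nucleus. Some leakage is plausible, but I doubt it would dominate.

Incomplete splicing could also cost functional genomes, as could premature polyadenylation if the SV40 fragment works in both directions. Neither would be repaired by B2. Reinfection of the producers could introduce intronless cassettes and restore antisense transcription, but human 293T cells lack a functional ecotropic receptor.

With the total fixed at 20 µg, B2 would displace useful plasmid for a benefit I expect to be small. Empty vector would displace it for no benefit at all.

I would transfect 10 µg of transfer plasmid, 7 µg of Gag-Pol and 3 µg of ecotropic envelope, with no B2 or empty vector. My one precaution is to use the 48-hour supernatant fresh, since freezing costs infectivity. I am reasonably confident about omitting B2, and less sure of the exact optimum ratio, where modest differences should matter little.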